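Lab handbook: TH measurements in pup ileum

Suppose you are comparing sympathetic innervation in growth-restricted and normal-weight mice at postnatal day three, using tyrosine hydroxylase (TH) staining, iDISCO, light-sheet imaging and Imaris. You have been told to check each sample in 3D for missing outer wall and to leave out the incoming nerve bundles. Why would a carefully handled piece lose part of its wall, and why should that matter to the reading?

How the loss arises is unsettled, as is how often it occurs, so careful handling does not exempt a sample. What we rely on is that reconstructions show it: cleared neonatal mouse ileum can lack an area of outer wall while seeming whole to the eye and nearly whole in micrographs. The reason it matters is anatomical. Sympathetic axons supply two plexuses, and one of them, the myenteric, is sandwiched within the muscle coat that has come away.

Those axons arrive through the mesentery in intensely fluorescent bundles. Their brightness is likewise a visual observation, with no figure for their share of the signal.

1. Generate an Imaris surface from the autofluorescence in every stack. This displays the shape of the tissue regardless of how well it is innervated.
2. View the surface from all directions and mark any bare submucosal plexus. This is the key step, because it exposes losses that ordinary viewing overlooks.
3. Restrict the region to wall with two complete plexuses. Do not try to correct a damaged area arithmetically. Its missing nerves may lower the value, but the accompanying loss of faint muscle could cancel or reverse that change per volume.
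4. Cut the incoming bundles out of the region. Including them may raise the value according to how much supply nerve happens to be attached.
5. Cut out the mucosa and gut contents. They contribute volume and fluorescence from outside the layers being compared.
6. Divide the summed TH intensity by the volume you kept. This accounts for regions of unequal size, which you should expect after trimming and with smaller pups.

The procedure costs hands-on time and some tissue, and it gives you the same layers in each animal. Put every growth-restricted and normal-weight sample through all six steps, and enter only the trimmed values in the group comparison.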